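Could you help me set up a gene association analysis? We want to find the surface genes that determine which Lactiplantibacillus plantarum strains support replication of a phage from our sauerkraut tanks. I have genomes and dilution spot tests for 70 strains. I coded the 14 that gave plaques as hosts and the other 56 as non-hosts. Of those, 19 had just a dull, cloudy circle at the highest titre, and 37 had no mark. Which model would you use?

Resolve the 19 cloudy strains before fitting anything. Some may replicate the phage without forming plaques, and placing them among the non-hosts could hide the genes you want. Recoding them all as hosts would also mislead, because such zones are often non-productive. There is no dependable rate for your species, so test each one.

1. Infect exponential-phase broth at about 0.1 phage per cell and measure the starting titre.
2. Incubate for 24 hours at 30 °C with gentle shaking. Include phage-only, strain-only and infected propagation-strain controls.
3. Remove the cells and titrate on the propagation strain.
4. Calculate log10(final titre / starting titre) in at least two independent experiments, each in duplicate. Accept reproducible rises exceeding titration error and any phage-only change, and repeat borderline cases.
5. Code amplifying strains as hosts, noting the assay. Label the others "no amplification detected under these conditions".

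Then fit a mixed model that accounts for strain relatedness, treating unresolved strains as missing. State that the 37 unmarked strains were assessed only on plates.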